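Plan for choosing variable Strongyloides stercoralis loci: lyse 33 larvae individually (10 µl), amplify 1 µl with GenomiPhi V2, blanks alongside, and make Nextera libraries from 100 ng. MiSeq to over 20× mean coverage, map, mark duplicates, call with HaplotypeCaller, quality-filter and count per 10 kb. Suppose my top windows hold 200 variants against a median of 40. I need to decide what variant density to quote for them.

Follow a stretch of DNA out of one of your larvae. Lysis releases it alongside copies from several hundred other cells, and the 1 µl transfer takes a tenth of them. With reasonable lysis, roughly tens to a hundred copies of each allele enter the reaction, so both alleles should usually survive the transfer. Phi29 then copies them with proofreading, and its scattered errors rarely reach the read fraction needed for a confident call. The sequence reaching the MiSeq should still represent the larva.

Its abundance will have changed, because some stretches are primed earlier and copied more. Could deeper coverage alone create your hotspots? Calling levels off once a site has roughly 10 to 15 good reads, since extra reads mostly confirm variants already found. To turn 200 into 40, the typical window would have to lose four fifths of its variants. At over 20× mean coverage, with 33 larvae offering repeated chances to detect shared variants, that is unlikely. Poorly amplified patches will lose some rare alleles, which might lower the median modestly but would not add variants to the top windows.

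Finally, the read has to find its place in the reference. If it comes from a paralogue collapsed in the assembly, differences between gene copies can look like variants. That could affect an individual window, but it would usually show as excess depth and the same sites being heterozygous in nearly every larva, which you can see in your existing data when choosing primers. A fivefold range is itself unremarkable for real variation along a nematode genome.

I would quote about 20 variants per kb, or 2% of positions, against a median of 4 per kb, a fivefold enrichment. Describe these as variant sites relative to the reference in the top windows across your 33 larvae, since the difference between any two larvae will generally be smaller.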